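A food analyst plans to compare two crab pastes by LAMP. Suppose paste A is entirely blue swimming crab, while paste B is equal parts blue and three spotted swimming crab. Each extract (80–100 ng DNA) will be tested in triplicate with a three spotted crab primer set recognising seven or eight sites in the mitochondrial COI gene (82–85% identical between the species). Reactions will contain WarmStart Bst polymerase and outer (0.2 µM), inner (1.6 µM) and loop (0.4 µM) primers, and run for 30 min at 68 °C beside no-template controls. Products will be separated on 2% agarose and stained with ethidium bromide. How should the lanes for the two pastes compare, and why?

The comparison depends on whether the primers ignore blue swimming crab DNA while finding enough three spotted crab DNA within 30 minutes. Take cross-reaction first. Seven or eight sites cover roughly 140–170 bases, so 15–18% divergence means about 20–30 mismatches, or around three per site. LAMP can tolerate a few, but it needs several sites to prime efficiently to build and recycle its looped starting structure. At 68 °C, that many mismatches should prevent detectable amplification in half an hour. The sites would have to be unusually conserved for paste A to react, which is unlikely in a set designed to distinguish these species.

Next, could mixing dilute the target too far? Paste B should supply about 40–50 ng of three spotted crab DNA if the meats yield similarly. If roughly 0.1% is mitochondrial, that is a few million copies, against a typical requirement of tens to thousands. Even a hundredfold loss through processing or unequal extraction should leave enough. Halving the template costs only about one doubling, probably a minute or less, and the blue crab DNA cannot appreciably tie up the primers. Assuming 25 µL, each inner primer is present at 40 pmol, or over ten trillion molecules. Positive reactions should approach a plateau set by reagents and accumulated products, largely regardless of starting copy number.

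You should therefore see a strong ladder or banded smear in all three paste B lanes, because LAMP produces stem-loop products containing increasing numbers of target repeats. Paste A and the no-template controls should show no ladder, with at most a faint primer signal near the dye front. Paste B will probably look about as bright as pure three spotted crab would, so the gel reveals that species' presence without showing that it makes up half the paste.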